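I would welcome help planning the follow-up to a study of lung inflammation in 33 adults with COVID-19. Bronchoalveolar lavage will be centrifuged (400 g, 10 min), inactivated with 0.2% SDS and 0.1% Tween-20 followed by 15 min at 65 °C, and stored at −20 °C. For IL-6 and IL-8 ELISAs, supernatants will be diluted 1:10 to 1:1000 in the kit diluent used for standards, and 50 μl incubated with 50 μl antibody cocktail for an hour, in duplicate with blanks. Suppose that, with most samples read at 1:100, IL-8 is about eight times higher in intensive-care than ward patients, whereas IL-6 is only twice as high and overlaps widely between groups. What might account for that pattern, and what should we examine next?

I picture a cytokine molecule spending 15 minutes in warm SDS, then being frozen, thawed and diluted. By the time it meets antibody at 1:100, SDS is only 0.002%, halved again by the cocktail, so interference with binding is unlikely.

Could it have lost its epitopes earlier? Some molecules may, and IL-6 need not survive as well as compact IL-8. But each cytokine is compared with itself across identically treated groups, so a shared fractional loss cancels. Recovery would have to differ about fourfold between groups to explain the gap. Protein-rich lavage could offer some protection, but that much seems unlikely for disulfide-stabilised proteins diluted out of detergent.

I therefore favour a biological reading: severe disease involves strongly neutrophilic airway inflammation, with recruited neutrophils making more IL-8, while IL-6 rises in both groups and varies with timing and treatment. Differences in lavage dilution would shift both together.

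Next I would relate IL-8 and each patient's IL-8/IL-6 ratio to lavage neutrophils, myeloperoxidase, bacterial coinfection, ventilation, illness day, and steroid or tocilizumab use. Paired plasma would show whether the response is local. Spiking a few samples from each group before inactivation would confirm comparable recovery.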